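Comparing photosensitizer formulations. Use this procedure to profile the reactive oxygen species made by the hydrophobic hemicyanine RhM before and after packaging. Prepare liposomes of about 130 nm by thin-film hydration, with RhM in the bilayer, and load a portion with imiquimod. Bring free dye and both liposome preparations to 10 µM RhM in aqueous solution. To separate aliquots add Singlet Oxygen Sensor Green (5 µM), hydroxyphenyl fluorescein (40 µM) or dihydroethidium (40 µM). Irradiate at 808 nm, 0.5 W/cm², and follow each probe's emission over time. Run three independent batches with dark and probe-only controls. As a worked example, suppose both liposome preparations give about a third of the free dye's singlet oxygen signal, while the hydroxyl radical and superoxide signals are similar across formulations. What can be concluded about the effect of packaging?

Your Sensor Green sits mostly in water while packaged RhM sits in lipid, so the bilayer could conceivably intercept singlet oxygen before detection. It would have to consume about two thirds to explain your result. Singlet oxygen leaves a membrane a few nanometres thick far faster than ordinary lipids quench it, then survives for microseconds in water, so a loss that large is unlikely. Imiquimod is not the cause either, since liposomes without it show the same drop.

The stock solvents also deserve a thought, because DMSO and DMF scavenge hydroxyl radicals. Solvent from the probe is common to all samples, but any added with free RhM should be matched in the liposomes. At around a percent or less, it could affect the hydroxyl comparison but would barely change singlet oxygen's lifetime.

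You can reasonably conclude from the initial slopes that packaging cuts singlet oxygen output to roughly a third under these conditions, while the radical signals are preserved and imiquimod makes no evident difference. The profile thus shifts toward type I chemistry in relative terms, with no evidence of increased radical production. This compares output at equal dye concentration; comparing quantum yields would also require each formulation's absorption at 808 nm.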